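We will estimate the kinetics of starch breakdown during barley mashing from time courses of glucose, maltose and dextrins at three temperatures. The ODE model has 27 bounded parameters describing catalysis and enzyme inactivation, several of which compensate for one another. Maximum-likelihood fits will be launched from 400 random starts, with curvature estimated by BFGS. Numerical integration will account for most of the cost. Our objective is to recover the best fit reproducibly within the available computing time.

Each trust-region step will minimize the quadratic model, within the current radius, over only the span of the scaled gradient and Newton direction. Although equally affordable, exact full-space steps typically reach the best fit less often per gradient evaluation, probably through greater sensitivity to errors in the approximate Hessian.

Because findings elsewhere conflict, we will first run both solvers on common starts. Success will mean finishing within two negative log-likelihood units of the lowest pooled value. We will report successes and successes per gradient evaluation, switching only if exact steps are clearly superior.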